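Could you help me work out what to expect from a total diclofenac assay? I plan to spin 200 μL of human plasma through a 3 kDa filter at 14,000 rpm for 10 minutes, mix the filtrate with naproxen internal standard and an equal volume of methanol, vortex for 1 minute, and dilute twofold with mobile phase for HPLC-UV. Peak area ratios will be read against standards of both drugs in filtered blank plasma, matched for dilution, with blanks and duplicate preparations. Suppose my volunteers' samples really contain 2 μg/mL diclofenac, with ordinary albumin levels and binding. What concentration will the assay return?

A 3 kDa membrane retains albumin, which is about 66 kDa, along with everything bound to it. Diclofenac is normally more than 99% protein-bound, so the order of your steps matters: methanol would release the drug, but you add it after the bound drug has been left on the filter. Only free diclofenac passes through, and any adsorption to the membrane lowers that further.

Your calibration cannot correct this. The standards are made in plasma that has already been filtered, and naproxen is also added after filtration, so neither undergoes the loss.

To measure total drug, add naproxen to whole plasma, precipitate with about three volumes of acetonitrile or methanol, spin, and analyse the supernatant. Prepare standards by spiking whole blank plasma and processing it identically.

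As written, the assay will return roughly 0.005–0.02 μg/mL, at least a hundredfold below the true 2 μg/mL. After your fourfold dilution, that will probably be too little to quantify by HPLC-UV, and you may see no peak.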